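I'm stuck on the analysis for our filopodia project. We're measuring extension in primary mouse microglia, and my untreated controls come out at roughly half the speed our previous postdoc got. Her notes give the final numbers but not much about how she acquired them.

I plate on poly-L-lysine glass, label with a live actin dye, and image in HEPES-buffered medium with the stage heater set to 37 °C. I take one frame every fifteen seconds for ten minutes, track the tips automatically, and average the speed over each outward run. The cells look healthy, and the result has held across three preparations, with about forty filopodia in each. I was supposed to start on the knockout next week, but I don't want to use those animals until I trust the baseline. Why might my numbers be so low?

My first suspect is the fifteen-second interval. Microglial filopodia can extend, pause and reverse between frames, so what the tracker calls one outward run may include stalls and retractions. That lowers the average very reproducibly, and the fastest tips may be lost altogether. Try one frame every one to two seconds for two or three minutes, keeping the light low.

Next is the dye. If it's SiR-actin or another jasplakinolide derivative, it can stabilise filaments and slow extension in cells that look perfectly healthy. Drop to 50 nM or less, or use phase contrast, DIC or a membrane label. Third is temperature, since a stage set to 37 °C can leave cells several degrees cooler, especially over an unheated immersion objective. Measure the medium at the imaging spot with a fine thermocouple, and add an objective heater or enclosure if needed.

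You can separate these with one wild-type preparation. Check the temperature first, then record dyed and undyed cells at one-second intervals in transmitted light. Analyse each movie at full rate and again using every fifteenth frame. If subsampling halves the speed, you've found a sufficient explanation. If undyed cells are faster, the dye contributes, and if the dish was cold, compare before and after warming it. Check ten filopodia by kymograph too, and confirm the pixel size, frame interval and maximum linking distance in the tracker. Overlooked 2 × 2 binning would give exactly half the speed.

Her numbers may also reflect a different measurement, such as peak speed or hand-picked fast extensions, or a different coating or serum level. One of her raw files would give you the acquisition metadata and let you test your pipeline on her cells.

I'd start the knockout once your speed holds steady with faster sampling and agrees with the unlabelled cells, even if it never matches hers. Run littermate controls alongside, analyse blind, and treat independent preparations as your replicates.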